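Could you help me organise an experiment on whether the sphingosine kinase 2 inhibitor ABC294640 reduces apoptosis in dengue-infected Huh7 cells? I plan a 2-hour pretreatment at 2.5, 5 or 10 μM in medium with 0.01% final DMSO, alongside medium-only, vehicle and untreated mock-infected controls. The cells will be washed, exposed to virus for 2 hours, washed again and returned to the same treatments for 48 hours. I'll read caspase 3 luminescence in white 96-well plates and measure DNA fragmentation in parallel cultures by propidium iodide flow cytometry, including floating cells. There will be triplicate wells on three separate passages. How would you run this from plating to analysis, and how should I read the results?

My first concern is whether treatment itself kills cells over 48 hours. DMSO at 0.01% is far below troublesome levels, and ABC294640 cytotoxicity generally takes tens of micromolar, so I expect little. Uninfected wells at each dose will show any contribution.

Could handling mimic protection? Washes remove loose cells, but they precede most virus-induced death, and floaters are collected at harvest. The compound could dim luciferase, but that wouldn't also lower DNA fragmentation. Ethanol fixation lets small DNA fragments escape, as sub-G1 analysis requires, and RNase removes the RNA that propidium iodide would also stain. None of this undermines the design.

I'd seed roughly 5,000 to 10,000 cells per white well overnight, with flow cultures at matching density. Stocks of 25, 50 and 100 mM, diluted 1:10,000, keep DMSO constant. I'd follow your treatment schedule with one established inoculum, washing mocks identically. At 48 hours, I'd add caspase reagent without removing medium and subtract cell-free blanks. For flow, I'd pool floating and attached cells, fix in cold 70% ethanol, stain with RNase present, and score sub-G1 singlets, excluding fine debris. I'd average triplicates and compare doses with infected vehicle, blocking by passage.

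Your plan should work. Infection should raise both readouts above mock, with vehicle matching medium alone. A dose-related fall in both means reduced apoptosis, whereas falling luminescence alone could reflect fewer cells. Viral antigen staining would then distinguish protection of infected cells from reduced infection.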